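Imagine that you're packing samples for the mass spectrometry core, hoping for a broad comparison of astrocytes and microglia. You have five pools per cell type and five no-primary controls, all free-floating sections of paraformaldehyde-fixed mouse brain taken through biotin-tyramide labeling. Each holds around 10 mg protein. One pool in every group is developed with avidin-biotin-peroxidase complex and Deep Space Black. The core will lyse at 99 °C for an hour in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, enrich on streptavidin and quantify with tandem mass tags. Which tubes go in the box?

Send all fifteen, including the three you stained. I know why some of you would hold those back. You've put avidin on the very biotin you hope to capture, and then laid pigment over it. It sounds as though the sample must be ruined. But with this much brain tissue and this hot SDS extraction, you should expect much the same relative protein abundances as you get from unstained sections. Leave those tubes behind and you may give up a good replicate in every group.

Notice what makes this a sensible choice. You're looking for broad differences between cell types, you have plenty of protein, and you've stained the same share of each group, controls included.

Tell the core to treat all the tubes identically, capture equal amounts of protein and give each replicate its own randomized mass tag channel. This hasn't been widely tested, so when the data arrive, plot each stained sample against its four unstained companions. Confirm that it sits within their scatter, and then carry five replicates per group into your comparison.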